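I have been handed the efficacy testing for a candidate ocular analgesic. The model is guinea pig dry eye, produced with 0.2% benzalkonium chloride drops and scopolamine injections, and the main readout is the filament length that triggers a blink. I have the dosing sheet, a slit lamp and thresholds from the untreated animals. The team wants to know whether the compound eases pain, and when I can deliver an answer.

Above all, I must put the baseline at about day 21 and keep both inducing agents going through treatment on days 22–35.

Starting after a week would be convenient, but I would be heading straight into the injured phase. Around day 10 these corneas are swollen, sometimes ulcerated, and nearly unresponsive. My instinct says that continuing a neurotoxic drop should keep them numb, yet they become oversensitive with no change in dose. Against an early baseline, even a useful compound could seem to increase pain.

So I need saline controls, plus veterinary checks and stopping rules for ulcers that worsen. Before randomizing, I want edema and ulcers mostly gone, staining and low tears still present, and blinks at longer filaments than in controls. The evidence is thin and the crossover has not been mapped, so animals that fall short get a welfare review and a later test.

Vehicle animals will probably keep growing more sensitive, which calls for concurrent comparisons. I will also examine every apparent responder, because fresh damage could pass for relief.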